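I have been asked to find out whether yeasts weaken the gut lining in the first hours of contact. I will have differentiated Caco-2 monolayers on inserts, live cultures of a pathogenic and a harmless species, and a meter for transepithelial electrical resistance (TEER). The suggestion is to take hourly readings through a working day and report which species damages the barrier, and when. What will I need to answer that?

I will need more than the meter. Live yeast push Caco-2 TEER upward for about six hours, whether they are harmless or pathogenic. With *Candida albicans* at ten yeast per cell, it climbs even as gaps open in ZO-1 staining and the membranes lose ZO-1 and occludin. I could end up reporting a tighter barrier during the very hours it was coming apart. I have to measure what crosses the layer and look at the junctions themselves.

First, I will use TEER to qualify the inserts while they are still free of yeast. Then I will assign them to no yeast, high-dose *C. albicans*, a low dose, and *Saccharomyces cerevisiae*, so that I can tell whether damage depends on dose and species.

When the yeast go in, I will add Lucifer Yellow to the apical side at 1 mg/mL. I will read basal fluorescence, F, immediately and at intervals for at least seven hours, with excitation at 425 nm and emission at 540 nm. Relative flux is 100 × (treated F(t) − F(0)) / (control F(t) − F(0)), where the control is the yeast-free group. Anything reliably above 100 means extra leakage.

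Timing matters most here. Leakage trails junction damage and only becomes clear at around seven hours, so an unchanged flux at lunchtime will settle nothing. To see into that interval, I need spare inserts to stain for ZO-1 at about two hours, and more to harvest at two, four and six hours for membrane blots of ZO-1 and occludin.

Dying cells would also let the dye through, so I will run a cell-death assay in parallel.

I will seed enough inserts for all those harvests, book the plate reader into the evening, and base the report on flux together with the stains and blots.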